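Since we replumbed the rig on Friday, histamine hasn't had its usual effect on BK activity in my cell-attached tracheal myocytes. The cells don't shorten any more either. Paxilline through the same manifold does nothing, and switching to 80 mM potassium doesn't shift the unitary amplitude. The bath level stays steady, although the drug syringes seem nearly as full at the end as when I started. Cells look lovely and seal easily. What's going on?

Your test solutions almost certainly aren't reaching the cells. At 1 to 2 mL/min, a five-minute application should use 5 to 10 mL, so the full syringes are the giveaway. High potassium should also depolarise the cell and shift the unitary amplitude without involving any receptor. A steady bath level proves little, because the suction tip sets it even when nothing flows in.

Lift the manifold outlet into a tube at its working height and collect from each line for one minute. Then check these causes, likeliest first:

1. There is an airlock in the new tubing or manifold. If a gentle push with a plunger starts a flow that then continues, you've found it. Prime every line and the manifold, and let cold solutions warm before loading them.

2. A valve is closed or misconnected. If only control saline runs, look for reversed stopcocks or check valves, kinks, and tubing seated in the wrong pinch valve.

3. There is too little pressure for the new tubing. If every line just dribbles, raise the syringes to 30 to 50 cm above the bath and shorten any narrow sections. If flow starts and then stops, make sure the syringes are open to air.

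Once the lines run, put food dye through each with the outlet in its recording position and no cells present. Check that it sweeps the recording area before reaching the suction, time its arrival and clearance, and rinse well.

Then apply 80 mM potassium to a fresh patch and look for the amplitude shift. Wash, confirm that histamine shortens the cells, and leave paxilline until last because it washes out poorly and sticks to tubing.

If you need data today, pipette in an equal bath volume of histamine at twice the final concentration, with the suction off. Shortening will also confirm that the cells are fine. Exclude the drug applications made since Friday, and mark the syringe levels before each future run.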